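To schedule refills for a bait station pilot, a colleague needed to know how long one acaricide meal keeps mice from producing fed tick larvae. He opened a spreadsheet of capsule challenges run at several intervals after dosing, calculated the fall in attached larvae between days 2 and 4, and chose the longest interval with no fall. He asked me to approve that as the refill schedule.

I would not approve it, because the interval could be too long. Microscopy misses feeders and dead larvae stay attached, so counts can hold steady after protection starts failing.

At each interval, he should infest treated and control mice equally, cage them individually over water, and collect replete larvae. Efficacy is 100 × (control mean − treated mean) / control mean, recalculated with nymphs after molting. He should inspect each mouse's yield, since one underdosed animal can produce every survivor. The resulting schedule will still need field testing.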